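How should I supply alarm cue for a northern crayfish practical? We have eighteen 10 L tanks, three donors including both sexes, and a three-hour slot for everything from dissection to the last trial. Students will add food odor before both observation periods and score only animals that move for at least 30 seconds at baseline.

**Best answer:** People usually worry that resting crayfish can't slow down, but your food odor and movement threshold cover that.

You also have a reputedly perishable signal, which often prompts needless workarounds, because enough may outlast storage to be detected. In long crayfish studies, people kill donors daily although frozen rinse can work for about a month. Labs differ on that, so frozen batches need checking against water.

That waste arises only when there are later sessions to supply. Your whole practical fits within the roughly 3.5 hours allowed for using a day's cue, so make it fresh. Chill the donors for ten minutes, kill them, and flush the cuts with 100 mL of water per donor. Filter, pool, dilute tenfold, and give 20 mL per tank, with ordinary water controls.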